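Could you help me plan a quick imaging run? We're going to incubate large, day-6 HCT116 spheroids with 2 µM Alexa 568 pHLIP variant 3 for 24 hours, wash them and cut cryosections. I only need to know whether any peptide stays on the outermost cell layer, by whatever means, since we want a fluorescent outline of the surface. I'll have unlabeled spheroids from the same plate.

Your endpoint is peptide on the surface cells, however it gets there. Nonspecific rim labeling misleads people when they interpret fluorescence as acidity, and that is when a non-inserting control is needed. For an outline, nonspecific binding serves perfectly well.

Go ahead with your incubation. Wash twice in PBS, fix in 4% paraformaldehyde, embed in OCT and cut 5 µm equatorial sections. Photograph labeled and unlabeled spheroids with the same gain and exposure. If the outer layer is brighter than in the unlabeled sections, conclude that it retains peptide and use it as your outline.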